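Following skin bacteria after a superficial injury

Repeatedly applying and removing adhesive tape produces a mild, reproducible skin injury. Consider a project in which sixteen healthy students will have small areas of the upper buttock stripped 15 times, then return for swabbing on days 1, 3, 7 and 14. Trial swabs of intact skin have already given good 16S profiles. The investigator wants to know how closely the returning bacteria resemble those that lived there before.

The natural choice is to swab before and immediately after wounding, and treat those samples as baselines. However, bacteria live mainly in the outer layers, and by about 15 strips their DNA is undetectable at this site. The fresh wound yields mostly contaminants, making later samples look falsely distant. The surface alone can also understate recovery, because by day 14 communities tend to resemble the deeper stratum corneum.

Take the deep baseline at about 10 strips instead. On one buttock, mark three patches of about 2 cm² and strip them 0, 5 and 10 times. Immediately swab each once, using about 50 firm strokes of a moistened swab. On the opposite buttock, make four 15-strip wounds without swabbing first, and sample a different one at each visit. Report weighted UniFrac distances to each student's own surface and deep baselines.

Results vary between laboratories, so first run 16S qPCR after 0, 5, 10 and 15 strips with your own tape. Adopt the deepest level reliably above air-exposed blanks as your reference.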